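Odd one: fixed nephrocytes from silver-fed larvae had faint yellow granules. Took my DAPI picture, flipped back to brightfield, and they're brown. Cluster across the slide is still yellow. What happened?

You developed the silver with the DAPI excitation light. Near-UV probably reduces silver compounds to dark metallic silver, much as in photographic paper, so only the illuminated cluster turned brown. Do this to every sample, since faint yellow granules are easy to miss.

1. To confirm, photograph the yellow cluster in brightfield, give it about 10 seconds of mercury lamp light through the DAPI filter, and photograph it again with identical settings. It should darken too.
2. Lamps differ, so find the exposure at which a control stops darkening, then keep that time, objective and lamp power fixed. Include larvae fed no silver as a blank.
3. For comparisons, find your cells without using DAPI and take any fluorescence pictures first, with equal exposures, since UV bleaches labels. Then develop every cluster, even empty-looking ones, and take brightfield. Store the slides in the dark.

The darkening is permanent, so don't compare exposed and unexposed cells as a measure of uptake.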